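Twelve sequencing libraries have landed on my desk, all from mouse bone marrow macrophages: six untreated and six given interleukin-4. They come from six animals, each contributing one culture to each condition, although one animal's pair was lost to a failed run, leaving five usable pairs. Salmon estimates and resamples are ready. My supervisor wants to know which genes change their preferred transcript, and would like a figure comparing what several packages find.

A single shared input would seem fairest for that figure, but it would handicap somebody. Fragments that could belong to several transcripts make raw estimates too variable for edgeR, limma and DEXSeq. For those three, I need each row divided by its overdispersion, which catchSalmon calculates from the resamples. For satuRn I need the original rows, since dividing promotes false calls. Perhaps unequal divisors distort the shares it models, though that explanation is untested. DRIMSeq makes too many false calls with either version.

Which result do I trust? Five replicates leave satuRn short of power, so a sparse column there won't contradict anything. My primary analysis will be the current diffSplice (edgeR 4.6 or later), which is much more sensitive and keeps its error rate in check. The order is division, filterByExpr, normLibSizes, glmQLFit with animal and treatment terms, then diffSplice on treatment, grouped by gene.

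The supporting evidence is simulated, from simple two-group designs, and outside results are inconsistent. Before drawing anything, I'll fit both matrices and see whether dividing increases the prior degrees of freedom.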